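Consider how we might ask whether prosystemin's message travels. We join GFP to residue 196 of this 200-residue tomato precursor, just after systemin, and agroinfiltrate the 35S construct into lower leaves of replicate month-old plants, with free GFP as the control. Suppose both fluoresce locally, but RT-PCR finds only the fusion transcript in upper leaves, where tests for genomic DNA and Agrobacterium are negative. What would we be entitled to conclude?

I start with what the GFP does besides glow. It replaces the last four residues and could hinder systemin release, but I am following RNA, so peptide processing need not be normal. It also lengthens the message, which might impede movement, yet the fusion arrives, and the free GFP control argues against the tag supplying mobility.

Infiltration, its buffer and the bacteria stress the leaf and can induce native prosystemin. That transcript has no GFP sequence, so it cannot give a fusion-specific product. Escaped bacteria, stray DNA or carryover on blades could give one, but the negative DNA and Agrobacterium tests and the clean control plants make those explanations unlikely.

The 35S promoter produces unusually abundant RNA, which could favour nonspecific leakage. Free GFP shares that promoter and is expressed locally, though, so it would need to be much scarcer or less detectable as RNA to explain the contrast. Comparing source-leaf transcript levels would check that modest possibility.

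I would conclude that the fusion RNA, or at least its amplified portion, travels to upper leaves, and that prosystemin sequence confers mobility that GFP alone lacks. This supports mobility of the native message, without establishing its movement at natural abundance, translation on arrival or a role in defence.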